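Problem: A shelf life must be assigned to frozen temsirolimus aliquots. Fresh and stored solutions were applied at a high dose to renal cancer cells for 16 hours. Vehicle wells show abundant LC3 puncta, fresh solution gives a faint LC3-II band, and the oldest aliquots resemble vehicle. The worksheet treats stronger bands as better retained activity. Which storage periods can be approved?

Likely cause: The worksheet may be reading backwards. In cells with high basal flux, mTOR inhibition can speed autophagosome disposal enough to deplete LC3-II, so the oldest aliquots may be the inactive ones.

Action: Establish the direction and acceptable range with trusted fresh drug in three independent runs. Repeat with chloroquine, which should prevent any fall due to clearance. If confirmed, require stored aliquots to match that fall and abolish phospho-S6, and quarantine those resembling vehicle. Before assigning shelf life, compare phospho-S6 dilution series, because a saturating dose can hide partial degradation.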